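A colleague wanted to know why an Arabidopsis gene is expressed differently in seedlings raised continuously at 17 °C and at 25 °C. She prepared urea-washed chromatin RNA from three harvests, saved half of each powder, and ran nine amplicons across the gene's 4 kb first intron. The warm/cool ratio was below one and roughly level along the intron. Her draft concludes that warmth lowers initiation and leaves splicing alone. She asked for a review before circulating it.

Run the same nine amplicons on total RNA from the saved powder. Chromatin alone cannot support this conclusion, because it may retain excised lariats despite the urea. If they are degraded slowly from 5' to 3', their signal opposes the nascent gradient, and faster splicing can give a level ratio. This is unlikely in typical long mammalian introns, but that reassurance does not extend to plants.

Calibrate the amplicons against genomic DNA and examine the cool control's total profile before any ratios. A decline toward the 3' end implies that lariat degradation outpaces elongation, so a rising warm/cool total ratio points to slower splicing. If the control rises, that same ratio points to faster splicing. Slower elongation makes the ratio fall either way, while initiation alone leaves both fractions' ratios flat.

Constrain elongation with polymerase profiling. Divide termination-window reads by gene-body reads. The fold change in this index estimates the speed change if termination dwell time is constant.

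Fit both ratio profiles together, using replicate errors:

S(x) = F × [(L − x)/v + 1/ks + f × x/kd]

Here x is position, L intron length, F initiation rate, v elongation speed, ks processing rate and kd lariat degradation speed. The retained fraction f is 1 for total RNA. Estimate one chromatin f across temperatures, plus the fold changes in F and ks. Allow separate initiation changes if the fractions come from different experiments. Inspect the posteriors and vary the baseline rates.

Evidence for retention is thin and indirect, so test it. Fit total RNA alone and predict chromatin with f = 0. A predicted decline missing from the data suggests retention.

Cross-check with the spliced/unspliced ratio, which equals splicing rate divided by mRNA decay rate, measuring half-life at both temperatures.

The model needs steady state and little termination within the intron, so exclude freshly chilled seedlings. Test whether slower lariat degradation could explain a rising ratio, and trust the direction of any processing change more than its size.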